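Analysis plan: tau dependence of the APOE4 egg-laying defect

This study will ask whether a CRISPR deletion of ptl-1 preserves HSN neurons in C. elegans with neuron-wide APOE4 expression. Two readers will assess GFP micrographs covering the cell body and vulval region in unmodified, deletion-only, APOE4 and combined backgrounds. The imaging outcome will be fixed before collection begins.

A quick analysis would mistake the deletion's larger-looking, dimmer somata for damage and discard hooked axons as miswiring. Those hooks accumulate during adulthood and track internal hatching, which the deletion partly rescues.

Our outcome will therefore be the fraction of kinked or hooked proximal axons, read blind in sterilized, side-lying day 3 adults. Blebbing, beading and missing processes or cells, which also track hatching, will be counted separately, with loss verified independently of GFP. Either measure will support functional rescue only if it ranks all four backgrounds as internal hatching does in fertile animals.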